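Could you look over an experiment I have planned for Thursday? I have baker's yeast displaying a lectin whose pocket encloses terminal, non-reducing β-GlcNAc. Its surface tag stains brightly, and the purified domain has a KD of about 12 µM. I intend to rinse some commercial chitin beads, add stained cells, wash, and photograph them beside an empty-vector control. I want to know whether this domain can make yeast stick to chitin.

Partially digest the beads with chitinase first. Rinsed beads can stay bare despite your display and affinity, apparently because too few chain ends are reachable for a cell to grip several at once. Internal cuts create more.

As an unvalidated starting point, try 0.1–1 mg/mL mixed endo- and exochitinases at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash thoroughly, since released sugars compete. Test both strains on digested and untreated beads, and choose the mildest treatment that clearly separates the strains while leaving the beads intact.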